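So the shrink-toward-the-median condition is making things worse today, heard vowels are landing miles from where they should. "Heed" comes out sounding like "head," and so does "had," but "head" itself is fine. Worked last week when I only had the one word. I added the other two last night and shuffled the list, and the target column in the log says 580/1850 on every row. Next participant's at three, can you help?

All three words are being pulled toward the "head" target, which is what 580/1850 looks like. Your script is probably still using last week's single median.

Compute a separate F1/F2 median for each word from that participant's unaltered baseline, about 20 tokens each. Look it up by word label, so shuffling can't break the match, and send it to the processor inside the trial loop. If you already have three medians, check for an index stuck at 1.

Before three, run a dozen shuffled trials on yourself. The logged target should change with the word, and each vowel should keep its identity.

If time runs short, run one word per block and load its target by hand, or use "head" alone. Flag any data collected since last night's edit.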